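A microscopist naturally assumes that a tag shared by two proteins cancels out. Yet an overproduced mutant kinase carrying green fluorescent protein can gather at ciliary tips while its normal counterpart doesn't. Change tags and the difference vanishes, possibly because the green one clings to itself when concentrated. A label can make contacts of its own.

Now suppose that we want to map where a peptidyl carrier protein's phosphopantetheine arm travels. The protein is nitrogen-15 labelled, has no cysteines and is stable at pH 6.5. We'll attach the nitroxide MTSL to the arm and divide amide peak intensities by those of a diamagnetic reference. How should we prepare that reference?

Here too, a label is held close to something it might stick to, so its exact chemistry can decide where it settles. The tether does the concentrating, and the protein surface offers the foothold. But swapping labels, which helps the microscopist, would endanger our comparison.

On an acyl carrier protein, the acetylated analogue ATSL can restrict the arm and double the most informative peaks, probably through two docked states, while mass spectrometry shows one species. Divide by half a peak and you roughly double the ratio, placing the arm too far away.

For our protein that's only a suspicion, but we can sidestep it. Record all the MTSL data first. Then add fivefold excess ascorbate to that same tube, wait two hours at 25 °C, recheck the pH and record again. The label now differs by one hydrogen atom. Overlay this reference on the spectrum of the holo protein, with its bare arm, and require single, barely shifted peaks.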